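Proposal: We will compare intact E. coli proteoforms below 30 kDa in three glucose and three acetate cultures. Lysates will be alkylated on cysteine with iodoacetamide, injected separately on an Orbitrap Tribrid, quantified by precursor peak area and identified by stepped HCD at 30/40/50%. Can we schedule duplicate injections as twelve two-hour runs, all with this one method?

Review: Ratio compression is the familiar concern in a six-sample comparison, but these samples are never pooled. A subtler question is whether one fragmentation setting must deliver both identity and amount. When two products need very different energies, a setting that makes one can leave the other undetectable. That happens with intact iodoTMT-labeled proteoforms, where your energies may yield all six reporters for only a quarter of cysteine-containing identifications. A schedule built on identification counts would then buy too little quantitative data.

For that shortfall to arise, however, the amount must be read from a fragment. Yours comes from the precursor, measured before fragmentation, and iodoacetamide supplies no reporter to release. A second, high-energy scan would only take time from sequencing and peak sampling. Book the twelve runs, which come to 24 hours plus loading and blanks, randomize their order, and keep the single stepped scan.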